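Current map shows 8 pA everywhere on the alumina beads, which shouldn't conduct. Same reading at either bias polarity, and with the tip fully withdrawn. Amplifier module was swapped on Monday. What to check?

This is almost certainly a zero offset in the new amplifier module. Current through the beads would reverse with bias and vanish on withdrawal.

- Let the electronics warm up for 30 minutes, then null the reading with the tip withdrawn and zero bias, using the trim or software offset.
- Check that the software's gain and calibration match the new module, since the old zero correction may still be loaded.
- If it won't zero, disconnect and shield the input. If the 8 pA disappears, clean and reseat the holder and cable and check grounding. If it remains and exceeds the specification, refit the old module or contact the supplier.

Confirm with a 1 GΩ resistor, which should give ±100 pA at ±0.1 V. A stable offset can simply be subtracted from maps taken since Monday.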